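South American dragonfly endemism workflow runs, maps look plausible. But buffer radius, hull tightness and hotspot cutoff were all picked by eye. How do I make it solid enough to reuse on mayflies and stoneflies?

Turn each choice into a rule that can be recalculated from the data, and carry those rules to the other groups. Mayflies and stoneflies generally disperse less and are more poorly collected, so the dragonfly numbers won't transfer.

For buffer and hull, take 30 or so well-recorded species, including narrow endemics, thin them to 3, 5, 10 and 20 localities, and see which settings best recover their full-data ranges. Drop whole collecting areas to mimic real gaps, and score both missed and added area, or the biggest range always wins. Try buffers of 10, 25, 50 and 100 km and three or four hulls from tight to convex. This also shows how few records a hull can tolerate before you should use buffers alone.

Check the weighting too. Under 1/area, species known from one or two localities can turn collecting sites into hotspots. If you have many, use 1/(area + c), starting at 60,000 km² and comparing 0, 5,000, 15,000, 30,000 and 120,000. Keep the smallest c at which buffer-sized specks fade while small, well-documented centers persist. Stoneflies with truly tiny ranges may need a low value.

The cutoff is a convention, so fix it at 5% and report 2.5% and 10% too. Then run all reasonable combinations and map how often each cell is a hotspot, treating about 80% as robust. If your present hotspots survive, picking by eye did no harm.

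Put the settings in one config file and repeat the calibration for each order. Where there are too few well-recorded species, use occupied HydroBASINS catchments clipped by elevation, which may suit stoneflies better anyway. Always compare against record density, since a collecting hotspot can survive every setting.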